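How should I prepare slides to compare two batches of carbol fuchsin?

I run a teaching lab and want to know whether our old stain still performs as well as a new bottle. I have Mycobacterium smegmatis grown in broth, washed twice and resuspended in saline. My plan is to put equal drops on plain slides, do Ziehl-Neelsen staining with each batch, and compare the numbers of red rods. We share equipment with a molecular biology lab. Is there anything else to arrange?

A quick comparison could condemn a good bottle of stain, because your counts would partly reflect how many cells fell off each slide. Heat-fixed smears of liquid cultures can lose much of their material during staining. Albumin alone does not cure this. You need albumin and then UV-C after heating, which makes the protein hold the cells in place.

OADC-enriched broth already has enough albumin, but washing removes it. Try adding bovine serum albumin to 0.5%, or 5 mg/mL. This is an extrapolation from broth, so run the pilot below first.

Spread 30–50 µL into a thin circle 1 cm wide, air-dry it thoroughly, and heat it for 2 hours at 65°C. Then borrow your neighbors' UV-C crosslinker and expose the bare smear, facing the bulbs, to about 2.1 J/cm². Divide 2,100 by the irradiance in mW/cm² to get seconds, which gives 10 minutes at 3.5 mW/cm². Failing that, use a closed biosafety cabinet's germicidal lamp for 4 hours or more. Stain as planned, and don't assume the cells are dead.

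For the pilot, use one suspension and the new stain. Make three slides per exposure time, each with a partner covered in dark paper. Haze after staining tells you that the film survived, but protein without cells is hazy too. Have someone code the slides, then count 100 fields at 1,000×. Pick the briefest exposure leaving abundant, strongly stained rods. That matters here because UV itself can weaken acid-fastness, and a crowded smear may disguise the effect. Recheck if you move to dilute suspensions.

Finally, use that same exposure for both bottles. Include cell-free saline with albumin and uninoculated medium as blanks, since you will see a deeper red background and more debris, and how often this causes false positives is unknown.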